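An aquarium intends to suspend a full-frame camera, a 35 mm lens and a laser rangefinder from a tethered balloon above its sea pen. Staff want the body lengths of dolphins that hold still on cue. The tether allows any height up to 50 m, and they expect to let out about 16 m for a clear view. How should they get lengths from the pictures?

By similar triangles, length = pixel count × pixel pitch × height / focal length. Descending increases the pixel count, yet need not improve the result: with a 25 mm lens on a Micro Four Thirds drone camera, laser-scaled lengths of straight, still dolphins scatter less from 40–50 m than from 16 m.

A balloon rig could behave differently. Since a rigid object's length is constant, variation in its calculated length reveals measurement scatter. Photograph a measured, dolphin-sized float on about ten separate ascents each to 16, 30 and 45 m. Set the tether where scatter is smallest and bias acceptable.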